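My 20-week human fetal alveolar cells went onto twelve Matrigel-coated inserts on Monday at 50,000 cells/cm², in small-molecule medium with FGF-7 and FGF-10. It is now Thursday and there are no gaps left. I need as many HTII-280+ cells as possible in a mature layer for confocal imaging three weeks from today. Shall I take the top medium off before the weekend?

Leave it on for another eleven days. Your newly closed layer is mainly type I-like. HTII-280+ cells appear on it afterward and accumulate better submerged, so draining now would reduce your final count. Refresh both chambers every two to three days, then remove the top medium on day 14. Continue feeding the same medium from below. That gives ten days in air to mature junctions and surfactant production before imaging. Because support for the exact day is limited, stain spare inserts on days 7 and 14 to check the buildup.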